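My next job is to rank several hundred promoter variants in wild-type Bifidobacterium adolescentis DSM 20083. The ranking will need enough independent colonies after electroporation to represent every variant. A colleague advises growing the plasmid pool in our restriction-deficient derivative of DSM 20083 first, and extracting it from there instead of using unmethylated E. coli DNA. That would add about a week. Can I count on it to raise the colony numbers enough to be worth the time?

Yes. In this wild type, plasmid from its own restriction-deficient derivative gives roughly 100 to 1,000 times as many transformants as unmethylated DNA, or more. The derivative still adds the methylation that protects DNA from its parent's restriction enzymes. I cannot swap in just any bifidobacterial donor, since even one of the same species can do worse than unmethylated plasmid, as happens in B. longum DSM 20219. I will pass the pool through our derivative, collecting enough colonies to keep the variants represented, and use 250 ng of that DNA per electroporation.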